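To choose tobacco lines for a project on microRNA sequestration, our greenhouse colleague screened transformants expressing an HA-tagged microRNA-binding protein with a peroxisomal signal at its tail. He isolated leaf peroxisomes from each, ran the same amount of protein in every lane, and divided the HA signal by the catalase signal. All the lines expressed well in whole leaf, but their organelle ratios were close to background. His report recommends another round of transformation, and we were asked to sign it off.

Ranking lines against a resident enzyme is customary, but it assumes that the fusion persists inside as catalase does. HA-tagged carriers can bring in plenty of RNA while remaining nearly invisible there, even to antibodies against the carrier itself. His ranking could therefore discard working lines.

We recommend selecting on delivered microRNA. He should grow each candidate beside a matched line lacking the targeting signal and purify peroxisomes in parallel from about 20 grams of fresh, never frozen, leaves per sample. After confirming similar marker recovery and the presence of a known bound microRNA in both total extracts, he should assay that microRNA in the organelles. A line passes when independent preparations contain it and the control preparations do not, however weak the HA band.

To see the protein, he should try increasing loads on a separate membrane, keep the catalase load low, and state the difference.

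The precedent is limited to two proteins in Arabidopsis, and the cause is unknown. These controls will show whether delivery works in tobacco.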